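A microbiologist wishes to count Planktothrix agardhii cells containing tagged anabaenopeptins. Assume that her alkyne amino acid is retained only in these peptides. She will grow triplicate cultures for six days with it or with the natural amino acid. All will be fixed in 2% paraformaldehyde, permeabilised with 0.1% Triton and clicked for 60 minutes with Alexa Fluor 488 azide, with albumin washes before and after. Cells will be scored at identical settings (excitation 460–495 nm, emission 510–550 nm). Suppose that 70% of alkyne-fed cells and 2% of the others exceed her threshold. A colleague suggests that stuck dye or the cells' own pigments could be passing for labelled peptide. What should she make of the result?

The obvious reading is that about 70% of the alkyne-fed cells contain detectable tagged anabaenopeptins, against a background of 2%.

Stuck dye or pigment could undo this only if it were far brighter in the alkyne-fed cells than in the controls. Yet the controls are the same organism, fixed, permeabilised, exposed to the same azide dye, washed and imaged identically. Both sources of background are therefore already included in their 2%. Chlorophyll and phycocyanin also emit mainly beyond roughly 640 nm, well outside her 510–550 nm window. Damaged cyanobacteria can give some green fluorescence, but swapping one supplied amino acid for its alkyne analogue would have to put about two-thirds of the cells into that state, and nothing here suggests such damage. The alkyne provides a direct explanation for the difference, since it is what the dye reacts with, and it is retained only in these peptides.

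The obvious reading holds. She can report that about 70% of cells contain tagged anabaenopeptins above her threshold, or roughly 69% after correcting for background.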